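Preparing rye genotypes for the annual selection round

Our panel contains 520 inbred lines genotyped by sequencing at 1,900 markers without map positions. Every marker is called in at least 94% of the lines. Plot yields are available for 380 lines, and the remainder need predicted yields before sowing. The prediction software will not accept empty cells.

Empty cells appear when a site receives too few reads in a line to support a call. When they make up much of the table, mean filling pulls lines toward the population average, and multivariate imputation can improve prediction even while recovering hidden calls poorly. Here no marker lacks more than 6% of its calls, well within the roughly 20% at which means generally suffice. Use the ordinary procedure.

1. Code calls as 0, 1 or 2 for all 520 lines together, so tested lines and candidates share one scale.
2. Replace each blank with its marker's unrounded observed mean. The observed calls already carry nearly all the relationship information, leaving little for a slower imputer to restore.
3. Center the markers, build the relationship matrix and fit GBLUP, which shares yield information among relatives.
4. Estimate predictive correlation by repeated cross-validation. Check within subpopulations too, because group differences can inflate the pooled figure.
5. Refit with all 380 tested lines to use every record, then rank the candidates.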